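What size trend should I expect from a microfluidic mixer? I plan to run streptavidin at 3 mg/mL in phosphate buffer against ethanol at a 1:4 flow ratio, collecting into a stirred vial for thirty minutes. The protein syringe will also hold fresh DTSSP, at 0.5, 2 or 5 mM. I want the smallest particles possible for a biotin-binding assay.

Look at the overlap in time: your particles will be forming while a linking reaction is running. A linker cannot tell a contact inside one particle from a contact between two. Wherever clusters are still meeting, it can turn collisions into lasting unions.

In your setup, ethanol drives the meetings and DTSSP remains available in both the channel and the vial. I would tentatively expect the 5 mM run to be largest, so the whole series could miss the small particles you want. Rapid mixing and a different protein may alter that.

The basis is stirred ethanol desolvation of a small tetramer, where adding more DTSSP increases diameter instead of freezing particles early. Bridging is the likely reason, though it is untested. For minimum size, assemble first and crosslink afterward.

Run a syringe containing no DTSSP at the same flow settings. Spin the output at 15,000 × g for 15 minutes, sonicate the pellet into the original volume of amine-free buffer, and give it 5 mM DTSSP for an hour at 4 °C. Quench with 30 mM Tris and check that the cores have not dissolved. If the trend carries over to your mixer, this batch should be the smallest.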